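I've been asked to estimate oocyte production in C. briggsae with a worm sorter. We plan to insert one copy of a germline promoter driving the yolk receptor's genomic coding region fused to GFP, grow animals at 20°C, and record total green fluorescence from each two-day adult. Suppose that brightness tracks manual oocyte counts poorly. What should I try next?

I'd be summing signal from a whole body and crediting it to one cell type, on the strength of a promoter's reputation. Labels earn such reputations in limited settings, and in a new one they can pick up other cells, which then swell the total. People who measure axon regrowth from cultured retina meet this: migrating support cells can carry their "neuronal" stain, so stained area overstates growth.

My new setting is the promoter joined to a gene's own introns. If another tissue makes the fusion, I'll overestimate oocyte output, and a brighter tag won't help.

In C. elegans, a single-copy germline-promoter construct encoding this oocyte receptor can also be expressed in the intestine, possibly through intronic sites for GATA factors, which drive gut transcription. For C. briggsae that's only a suspicion, so I'll check. I'll list all the native sequence retained and scan both intron strands, treating hits as hints. Then I'll image whole animals at long exposure. Before blaming gut granules for any glow, I'll subtract the intestinal mean of age-matched untagged worms imaged identically. If the remainder exceeds their scatter, is specific to the GFP channel and recurs in independent insertions, I'll rebuild from cDNA with synthetic introns and image that too.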